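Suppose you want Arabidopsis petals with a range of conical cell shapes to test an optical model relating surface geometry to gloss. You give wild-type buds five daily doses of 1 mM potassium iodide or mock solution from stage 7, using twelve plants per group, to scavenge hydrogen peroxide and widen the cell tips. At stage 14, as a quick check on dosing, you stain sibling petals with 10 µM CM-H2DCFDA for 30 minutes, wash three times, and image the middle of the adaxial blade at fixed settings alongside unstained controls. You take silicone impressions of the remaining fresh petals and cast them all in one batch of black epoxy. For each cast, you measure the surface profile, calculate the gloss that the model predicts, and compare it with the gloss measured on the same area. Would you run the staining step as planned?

CM-H2DCFDA is an imperfect reporter of hydrogen peroxide. It has to cross the cuticle and be cleaved by esterases, and it responds to several oxidants and to the imaging light itself. Unstained controls account for autofluorescence, and fixed settings make the images comparable, but neither tells me whether a dim petal held less peroxide or took up less dye. Five daily doses from stage 7 also end a few days before stage 14, so peroxide could have fallen while the cells were taking shape and recovered before I look. I could see no difference after a treatment that worked.

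What would a misleading stain do to my test of the model? The predicted gloss comes from the measured profile of a cast, and the observed gloss comes from the same area of that cast. Fluorescence enters neither number, and I am not using it to choose which petals to mold. If iodide widens the tips through some effect other than scavenging, those shapes serve me equally well. If it fails to widen them, the profiles from twelve plants per group will show me directly that my range is narrow.

Soaking and washing could distort delicate cells, but the stained petals are siblings, and the impressions come from fresh ones. Iodide might alter pigmentation or scattering inside the tissue, but a single batch of black epoxy leaves those differences behind. Even if the silicone slightly rounds the sharpest tips, I am predicting and measuring gloss on the same rounded surface, so the comparison holds.

A more specific probe or a series of earlier buds would be worth the work if I were claiming that peroxide controls cell shape. My claim concerns geometry and gloss, and I am confident that the stain cannot bias it, though less sure that it will reveal the dosing. It costs a few spare petals and a short imaging session, which is reasonable for a rough check. I would run the staining step as planned.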